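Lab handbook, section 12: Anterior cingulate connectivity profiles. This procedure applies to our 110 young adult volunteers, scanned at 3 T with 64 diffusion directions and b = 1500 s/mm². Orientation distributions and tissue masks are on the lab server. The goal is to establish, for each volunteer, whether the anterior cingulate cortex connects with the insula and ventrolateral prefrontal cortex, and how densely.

A hasty run may label these connections absent because dominant anterior–posterior bundles divert streamlines.

1. Track normally, since reliably visible routes need no correction.
2. If routes are scarce, confirm anterior–posterior dominance and mask that deep frontal white matter, avoiding poorly aligned edges.
3. Align volunteers so that voxels and directions correspond.
4. Divide each masked native-space amplitude by its across-volunteer standard deviation for that voxel and direction, to favor weak, consistent orientations.
5. Retrack identically and compare with tracer anatomy to catch spurious routes.
6. Report both results, because evidence is limited and multi-tissue deconvolution remains untested.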